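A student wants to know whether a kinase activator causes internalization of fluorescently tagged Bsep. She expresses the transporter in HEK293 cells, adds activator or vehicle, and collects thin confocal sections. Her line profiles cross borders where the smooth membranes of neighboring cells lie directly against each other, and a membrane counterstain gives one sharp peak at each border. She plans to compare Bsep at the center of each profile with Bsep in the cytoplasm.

1. What should she calculate? She should divide central by cytoplasmic intensity after subtracting background, as planned. Internalization lowers this ratio.

2. When would that be a poor choice? Across a bile canaliculus, a thin section may meet either lumen or microvilli, making a dark center ambiguous. There, narrow windows on the tight-junction peaks should replace the center as the numerator.

3. Why can she go ahead? Her membranes touch, with no lumen between them. The single counterstain peak confirms that the center of every profile contains membrane.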